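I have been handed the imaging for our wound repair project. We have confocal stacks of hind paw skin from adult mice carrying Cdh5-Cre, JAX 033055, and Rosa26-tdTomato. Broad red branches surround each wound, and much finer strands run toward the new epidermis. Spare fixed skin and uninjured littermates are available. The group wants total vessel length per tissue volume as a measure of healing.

I could skeletonize the red channel, but first I need to know what those strands are. This driver recombines in almost all lumbar dorsal root ganglion neurons, as well as nodose neurons, and the lumbar ganglia supply the paw. A short spell of embryonic promoter activity is the likely explanation, since the reporter stays on afterward. Cytoplasmic tdTomato will probably fill their axons, so I could end up scoring nerve regrowth as angiogenesis.

I am extrapolating from a different Rosa26 allele, so I will section L3 to L5 ganglia from several uninjured adults, stain for NeuN and CD31, and divide red neurons by total neurons. Vessels should be bright, and reporter-negative littermates will show me the autofluorescence. Sympathetic ganglia would be a misleading substitute, because stellate neurons are spared.

In the spare skin, I will stain for CD31 and the axonal marker PGP9.5, then trace only CD31-positive tubes and their connected sprouts. For future cohorts I will suggest Tie2-Cre, which leaves dorsal root ganglion neurons unlabeled, although wound macrophages will still glow.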